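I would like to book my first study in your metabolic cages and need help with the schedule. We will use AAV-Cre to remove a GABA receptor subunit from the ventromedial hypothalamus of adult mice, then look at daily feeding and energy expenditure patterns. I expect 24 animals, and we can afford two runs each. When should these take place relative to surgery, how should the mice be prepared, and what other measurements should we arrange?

I'd book the first run three to four weeks after surgery, when deletion should be established but weights may still be similar, and the second at eight to ten weeks. A presurgical baseline is the better first run only if you mainly want within-mouse change.

Use 12 Cre and 12 control-virus littermates, balanced across batches and sexes. House them singly with matching feeders and bottles for a week beforehand. Allow two days of chamber acclimation and three to four of recording, keeping diet, lighting and temperature constant.

Arrange body composition at each run, weekly weights, and final histology for placement and deletion. Add neuron counts and cleaved caspase-3, with a few spare mice at four weeks. Prolonged disinhibition can kill neurons, though this is uncertain in your nucleus, so the second run could reflect a lesion. Glucose tolerance is worth adding a few days after each run. Analyze expenditure by ANCOVA with body or lean mass as a covariate, since dividing by weight misleads.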